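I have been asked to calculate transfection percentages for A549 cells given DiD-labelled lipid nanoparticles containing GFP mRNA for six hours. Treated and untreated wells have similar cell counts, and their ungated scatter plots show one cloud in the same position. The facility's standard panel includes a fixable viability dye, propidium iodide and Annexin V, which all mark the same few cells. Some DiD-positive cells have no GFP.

Could those GFP-negative cells be dying? That is a concern when lipid nanoparticles produce a second population with lower forward scatter, which holds particles, barely expresses and partly escapes a fixable dye. Here, though, treatment has left scatter unchanged, and the dye agrees with propidium iodide and Annexin V. There is no hidden damaged group to separate. I will exclude debris, doublets and dye-positive cells as usual, then divide GFP-positive cells by live singlets. Slow expression and poor endosomal escape remain reasonable explanations for the negatives.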